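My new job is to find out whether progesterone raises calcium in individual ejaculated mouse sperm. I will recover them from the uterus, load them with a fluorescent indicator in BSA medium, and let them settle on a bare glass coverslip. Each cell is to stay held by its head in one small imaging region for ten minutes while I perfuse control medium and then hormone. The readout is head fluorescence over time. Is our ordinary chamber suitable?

Uterine sperm on bare glass make me pause, since most fresh ones stick by the head in spite of BSA. That spoils a swimming assay. Anchored cells pull down mean straight-line velocity, and they make a comparison with epididymal sperm, which rarely attach, misleading. For that kind of work I would dry agarose onto the slides and coverslips and check that the cells came free.

Here, though, each head has to remain in its imaging region while solution flows past. I am measuring fluorescence, and nothing in the analysis depends on distance travelled. Attachment is what makes the recording possible, and a nonadhesive coating would work against me by letting cells swim or wash out of view.

So I will let the loaded sperm settle, rinse away the loose ones, and choose cells with steady heads and beating tails. I will record a baseline, add progesterone, and drop any trace in which the head shifts out of its region. I am going ahead with the ordinary uncoated coverslips.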